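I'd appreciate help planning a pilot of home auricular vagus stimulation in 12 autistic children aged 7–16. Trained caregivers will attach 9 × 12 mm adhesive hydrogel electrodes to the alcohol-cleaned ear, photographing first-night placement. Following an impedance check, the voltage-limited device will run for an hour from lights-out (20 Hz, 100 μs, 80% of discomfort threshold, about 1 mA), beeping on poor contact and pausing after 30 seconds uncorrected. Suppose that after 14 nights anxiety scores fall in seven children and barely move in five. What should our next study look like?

Small ear electrodes can lift against a pillow, so might five children have been undertreated? That would require prolonged, repeated contact loss. Adhesive hydrogel on cleaned skin should generally carry 1 mA for an hour, and failures trigger beeps and pauses that caregivers can record, making hidden underdosing an unlikely explanation.

A seven-to-five split is quite compatible with expectation, regression to the mean and ordinary fluctuation, so it doesn't establish responder types. Next, run a randomised, sham-controlled trial with matched bedtime routines and sensation, blinded assessors and one prespecified anxiety outcome. Record delivered minutes, sleep and adverse events. Detecting a moderate effect (half a standard deviation) needs roughly 65 children per arm.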